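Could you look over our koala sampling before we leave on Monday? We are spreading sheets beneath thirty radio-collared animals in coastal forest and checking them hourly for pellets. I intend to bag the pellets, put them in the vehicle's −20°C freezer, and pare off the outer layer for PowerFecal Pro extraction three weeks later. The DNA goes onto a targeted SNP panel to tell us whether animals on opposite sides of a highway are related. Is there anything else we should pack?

Your pellets will be under an hour old, so you can wash off their host cells before freezing. Paring frozen pellets can lose roughly two thirds of loci, whereas washes can come close to tissue.

Pack wide tubes containing 800 µL of CD1. At the tree, add one pellet, cap and shake, rinsing the whole surface without breaking it. Shaking is essential, so standardise it in a quick pilot. Remove the pellet and freeze the liquid immediately. Within a month, extract from that liquid alone, starting at the kit's first step.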